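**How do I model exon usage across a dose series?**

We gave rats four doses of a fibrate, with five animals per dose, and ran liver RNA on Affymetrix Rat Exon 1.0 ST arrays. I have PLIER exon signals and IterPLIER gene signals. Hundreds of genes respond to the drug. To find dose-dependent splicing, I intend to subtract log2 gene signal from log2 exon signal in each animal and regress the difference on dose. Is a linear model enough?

**Best answer**

Change the inputs before choosing a model. Your slope equals the exon slope minus the gene slope, so expression cancels only if both estimates respond equally to it. IterPLIER tends to report larger changes than PLIER, probably because it favors bright probesets. Induced genes will therefore seem to lose exons with dose, while repressed genes seem to gain them.

Run `apt-probeset-summarize -a rma` twice, using `-s` with core probesets and `-m` with core meta-probesets. Both outputs are already log2. Add `-a dabg` with antigenomic background probes to the exon run, and call an exon present at a dose if p < 0.05 in at least half the animals. Keep uniquely hybridizing exons present at any dose, in genes with at least half their exons present at every dose.

Now fit your regression and plot each exon-minus-gene slope against its gene's slope. The correlation should be near zero. The evidence for this bias comes from human group comparisons, so make that plot for your original tables too. Confirm candidates by RT-PCR.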